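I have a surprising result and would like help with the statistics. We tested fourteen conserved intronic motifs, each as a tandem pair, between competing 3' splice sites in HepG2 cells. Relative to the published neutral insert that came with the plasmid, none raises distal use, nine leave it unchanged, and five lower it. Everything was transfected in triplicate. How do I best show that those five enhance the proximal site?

The natural first move is five t tests against the supplied insert, but each would inherit that insert's own effect. If its designers excluded only exonic enhancers and silencers, it may contain an intronic suppressor of the proximal site. Your nine unchanged motifs could then be suppressors, and your five enhancers could be doing nothing.

Put your effort into cloning six to nine unrelated controls as long as your tandem pairs. Check these and the original, junctions included, against exonic regulators and every member of the conserved intronic families. Transfect them all in triplicate with the candidates, since sequence checks overlook some activity.

Work out distal / (distal + proximal). Remove a control from the baseline only if it has a motif and the expected shift, disclose that, and show unexplained outliers. Retest all fourteen against the remaining mean at p below 0.01, then against the most suppressive survivor to find robust suppressors.

Claim enhancement in this reporter only where distal use falls convincingly below the spread of the controls.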